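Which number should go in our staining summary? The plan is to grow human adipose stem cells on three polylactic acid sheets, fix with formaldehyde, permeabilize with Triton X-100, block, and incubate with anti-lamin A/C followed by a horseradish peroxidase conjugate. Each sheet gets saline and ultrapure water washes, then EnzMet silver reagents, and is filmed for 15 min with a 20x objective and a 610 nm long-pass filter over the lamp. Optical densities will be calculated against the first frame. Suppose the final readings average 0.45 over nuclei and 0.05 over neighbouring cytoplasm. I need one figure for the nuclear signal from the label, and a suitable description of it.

The antibodies place peroxidase at the lamina, and the enzyme deposits insoluble silver locally. The water wash removes chloride that would otherwise precipitate silver ions. The deposit then absorbs and scatters light, while referencing to the first frame removes the fixed attenuation of the sheet and cells. Any silver formed before that frame is also subtracted, but the loss should be small if filming starts promptly.

The lamp could conceivably reduce silver without the enzyme. However, light beyond 610 nm is poorly absorbed by silver ions and simple silver salts, and it falls on nuclei and cytoplasm alike. To explain your contrast, it would have to act strongly and selectively on nuclei. General precipitation, drift and diffuse nonspecific staining together amount to only about 0.05, judging by the cytoplasm, and subtraction removes that shared contribution.

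Report 0.40, from 0.45 minus 0.05, as the "mean background-corrected increase in nuclear optical density after 15 min of EnzMet development of lamin A/C immunolabelling, measured above 610 nm relative to the first frame, with neighbouring cytoplasm subtracted (three sheets)". It measures attenuation by the deposited silver and is not a calibrated amount of lamin.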